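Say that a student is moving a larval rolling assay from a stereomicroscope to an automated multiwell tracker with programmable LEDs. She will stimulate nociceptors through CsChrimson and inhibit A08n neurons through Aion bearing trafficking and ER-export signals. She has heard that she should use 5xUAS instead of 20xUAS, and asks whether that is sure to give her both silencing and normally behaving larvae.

Question 1: Can she count on 5xUAS to silence these neurons?

Yes. That level suffices, and it is the right starting construct. The 20xUAS version depresses the response even before activation, a defect easily overlooked because blue light still produces inhibition. The advice does not transfer to KCR1, for which she would start with the validated 20xUAS lines.

Question 2: Does it guarantee normal behavior in her tracker?

No. The defect depends on expression, but its mechanism is unsettled, and opening by stray or assay light remains possible. She should load separate wells with unactivated experimental larvae, driver-only larvae and effector-only larvae, all fed retinal and carrying CsChrimson, and compare their rolling.

Question 3: How should she act on that comparison?

If the groups differ, she should first shield the wells from stray light, close Aion with 595 nm light at 7 mW/cm², and repeat the measurement. Restored rolling means that she should improve the tracker's light control. A lasting difference makes lower expression the next thing to try. If the groups agree, she should confirm inhibition and recovery and keep the line.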